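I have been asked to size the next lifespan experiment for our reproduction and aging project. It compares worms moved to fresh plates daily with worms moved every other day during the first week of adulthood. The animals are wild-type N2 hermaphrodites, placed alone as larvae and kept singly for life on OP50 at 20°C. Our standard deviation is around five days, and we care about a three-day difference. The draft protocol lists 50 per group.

Before accepting that number, I should think about when a small loss allowance fails. It fails with spermless females such as fog-2. Over half of the virgins can rupture through the vulva, and although a day with males nearly abolishes that, about half of the mated animals then die of internal hatching. Drying on the wall contributes little. For that kind of experiment, I would expect only 40–45% to die of old age and would start at least 100 per group.

My animals, though, are self-fertile N2 hermaphrodites that never meet a male. They make their own sperm and ovulate normally, and they receive no extra sperm to carry reproduction into later life. Neither source of heavy loss applies, so the ordinary allowance is the right one.

First, I need the number of age-related deaths. For 80% power at two-sided 5% significance, 16 × (5/3)² comes to about 45 per group.

Second, I divide by retention. I expect roughly nine in ten to remain, after a little internal hatching and the occasional dried worm. That gives 45/0.9 = 50 per group, matching the draft. There are no matings, so I have no mating failures to cover.

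Third, I will write down the scoring rules before starting. A worm is dead when it no longer responds to touch. I will censor animals that dry out, go missing, hatch larvae internally or extrude the intestine, noting the day and reason each time.

Fourth, I will tabulate those losses by group. Loss rates are not consistent between laboratories, so I will also check my allowance against our own completed N2 runs, which include late events.

Finally, I will compare survival in the usual way and confirm that counting the few hatchings or ruptures as deaths leaves the conclusion intact. I am approving 50 per group and will pour the plates tomorrow.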